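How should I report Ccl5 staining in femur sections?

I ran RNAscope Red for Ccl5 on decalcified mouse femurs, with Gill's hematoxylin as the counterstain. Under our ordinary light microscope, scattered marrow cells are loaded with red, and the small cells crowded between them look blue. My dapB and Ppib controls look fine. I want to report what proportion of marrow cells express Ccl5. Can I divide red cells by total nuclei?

Dark, closely packed marrow nuclei can conceal red dots in transmitted light, while heavily labeled cells remain obvious. Your ratio would therefore probably come out too low.

Fortunately, the red deposit is fluorescent. Put those same slides under a TRITC/Cy3 filter before treating any blue cell as negative. You need no new stain, and a widefield microscope will do.

Take both views of each field, exposing long enough to capture faint dots. Photograph dapB identically and choose cutoffs that, for example, fewer than 1% of its cells pass. Overlay your pairs, draw cell boundaries from brightfield, and count dots from fluorescence. Distrust diffuse glow or anything also visible in green, since erythrocytes and bone autofluoresce.

Now divide cells above threshold by all nucleated cells scored. Label the remainder "not detected," provided Ppib confirms preserved RNA, and report signal strength separately.

Support for this masking effect is qualitative and limited to one transcript, so check its size for Ccl5 by asking what share of your fluorescent positives you had missed in brightfield.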